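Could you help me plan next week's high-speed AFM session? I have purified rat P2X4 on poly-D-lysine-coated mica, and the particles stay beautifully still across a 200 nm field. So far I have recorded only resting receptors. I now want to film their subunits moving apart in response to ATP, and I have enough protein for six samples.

AFM movies come from molecules stuck to a surface, so they show only the motion that surface allows. Polylysine appears to slow P2X4's response from seconds to minutes and raise the ATP needed. Switch to uncoated mica, pretreated with 1 M KCl for 30 minutes and rinsed into calcium-free imaging buffer. Record a baseline, then photolyze 200 µM caged ATP while scanning. Let the receptors wander, locate them in every frame, and align and average about ten per time point. The surface's role is not firmly isolated, so keep one polylysine sample for an otherwise identical run.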